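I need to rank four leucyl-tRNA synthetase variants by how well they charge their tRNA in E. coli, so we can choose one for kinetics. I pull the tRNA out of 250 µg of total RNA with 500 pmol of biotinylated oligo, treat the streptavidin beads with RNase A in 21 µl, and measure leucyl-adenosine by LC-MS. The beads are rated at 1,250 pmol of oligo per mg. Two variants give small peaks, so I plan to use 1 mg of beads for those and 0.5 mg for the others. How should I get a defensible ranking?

Most people would give the weak samples more beads, but that could scramble your ranking. Your 0.5 mg already covers the probe. In such a small digest, doubling it can remove more than half the signal, possibly by hindering digestion, and you would read that loss as poor charging.

1. Set bead mass to 1.25 × probe amount ÷ rated oligo capacity. Here, 1.25 × 500 ÷ 1,250 gives 0.5 mg.
2. Check this on one split RNA preparation, using 0.25, 0.5 and 1 mg in triplicate, because evidence for the penalty is narrow. Adopt the smallest mass giving nearly maximal signal for all four variants.
3. If peaks remain small, raise input to 500 µg for every variant. Signal need not be proportional to input, so dividing by RNA mass will not reconcile unequal loads.
4. Hybridize RNA and probe in 500 µl of 2× SSC, pH 4.8, for one hour at 50°C. Cool, capture, and wash in that buffer.
5. Resuspend in 10 µl of buffer and add 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). After ten minutes at room temperature, quench with 2.2 µl of 50% trichloroacetic acid.
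6. Centrifuge, take a fixed aliquot, and add a fixed amount of leucine-enkephalin standard. Measure the remaining supernatant, since pellets carry over varying amounts of wash.
7. Sum the 2′ and 3′ leucyl-adenosine peaks. Calculate (analyte area ÷ standard area) × (total supernatant volume ÷ aliquot volume).
8. Confirm that omitting RNase or using an unrelated probe gives no product.

Rank the variants by mean normalized signal across independent cultures, leaving differences within the scatter unresolved. Check that the strains contain similar amounts of the tRNA before attributing the order to charging.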